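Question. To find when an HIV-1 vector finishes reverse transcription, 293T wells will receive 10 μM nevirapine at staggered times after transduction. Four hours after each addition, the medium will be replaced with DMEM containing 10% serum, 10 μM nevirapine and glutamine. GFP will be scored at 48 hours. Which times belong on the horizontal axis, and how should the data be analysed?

Model answer. A drug treatment followed by a medium change resembles a block and release, in which activity may return well after the inhibitor is withdrawn. After four hours of nevirapine at this dose, cDNA synthesis remains suppressed, making washout a misleading time zero.

That error requires a design that relies on a restart. Here the replacement medium contains the same drug concentration, so each well stays blocked from first addition to scoring.

Plot the GFP-positive fraction, relative to untreated wells, against the time of first addition. The half-maximal point estimates when half of the successful particles have passed the drug-sensitive step. No recovery term is needed.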